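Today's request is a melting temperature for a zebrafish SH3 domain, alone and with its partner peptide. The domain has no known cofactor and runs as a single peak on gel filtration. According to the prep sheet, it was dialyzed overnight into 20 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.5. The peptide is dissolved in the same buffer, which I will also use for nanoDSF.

Most people would load the stock directly and melt it. I would hesitate if the domain could be holding stray zinc, which can raise Tm even in proteins with no known metal site. That would call for comparing untreated samples with Chelex-treated protein and peptide. Here, though, both already sit in 1 mM EDTA, which sequesters exchangeable metal, so resin would add nothing useful. I will run triplicates with and without peptide at matched concentration and ramp rate, subtract the domain's Tm from the mixture's, and report the buffer alongside the values.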